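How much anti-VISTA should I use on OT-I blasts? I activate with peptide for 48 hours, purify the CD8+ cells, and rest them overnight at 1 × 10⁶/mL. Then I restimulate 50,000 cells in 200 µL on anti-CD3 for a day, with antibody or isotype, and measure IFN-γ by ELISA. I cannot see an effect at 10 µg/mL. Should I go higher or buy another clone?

Check that the antibody has anything to bind before doing either. Mouse CD8+ blasts can express VISTA well, but it leaves the surface within a day when they are plated under about 3 × 10⁶/mL. Your rest is threefold below that and your assay is twelvefold below it. No dose can compensate for a missing target.

Keep both stages at or above that concentration, which means at least 600,000 live cells per 200 µL in a 96-well plate. Expect expression to last three days or more that way. Use identical numbers for antibody and isotype, keep an eye on viability, and refresh part of the medium during the rest without adding volume. You may need to dilute the supernatants further for ELISA.

Include antibody-free wells and stain them for VISTA at the start and finish, because your treatment clone could block the detection clone. The cutoff is one lab's finding, so also try 0.5, 1, 2, 3 and 5 million/mL yourself. Titrate the antibody once you know the target stays present.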